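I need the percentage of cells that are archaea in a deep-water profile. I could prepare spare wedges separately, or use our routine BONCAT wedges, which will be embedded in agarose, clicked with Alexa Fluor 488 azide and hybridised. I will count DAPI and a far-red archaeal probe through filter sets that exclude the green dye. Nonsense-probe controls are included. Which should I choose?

False probe binding is what most people would query, but the nonsense controls will expose it. I pause instead over dye being poured onto a gel, since porous supports can cling to solutes and become bright themselves. Embedding before clicking roughly doubles green background, possibly for this reason, and makes faint protein synthesis undetectable.

That may well happen on these wedges. To bias my answer, though, green fluorescence would have to influence which cells I count. My numerator is far-red, my denominator is DAPI, and neither image admits the click dye. An archaeon counts whether or not it looks active.

Separate preparations would gain me nothing here. I will use the routine wedges in their customary order, count both channels in the same fields, and divide probe-positive cells by DAPI-stained cells at each depth.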